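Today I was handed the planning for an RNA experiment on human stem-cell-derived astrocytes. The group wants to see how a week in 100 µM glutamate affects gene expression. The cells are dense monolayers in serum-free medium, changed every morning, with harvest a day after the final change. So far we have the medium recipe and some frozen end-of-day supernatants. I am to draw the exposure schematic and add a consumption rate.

I cannot draw a flat line from the recipe, or even a gentle daily slope. Astrocyte-like glioblastoma monolayers can strip this much glutamate from their medium in around 3 hours, and our cells may do likewise. Our week could really be seven short pulses, with RNA collected after some 21 hours of almost no glutamate.

I will pencil in spikes that reach baseline by hour 3. The evidence varies between labs, and I am borrowing from another cell type, so I need a pilot to test that sketch.

The frozen supernatants cannot supply the timing. If they are empty, they just tell me how much we fed. I will take medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, correct against cell-free wells, and fit the straight opening stretch, using several points comfortably above the assay floor. The hourly fall in µM, times mL of medium, over mg of protein, gives me nmol/hour/mg. Dividing 100 µM by that fall estimates each pulse's length, which the group needs before starting.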